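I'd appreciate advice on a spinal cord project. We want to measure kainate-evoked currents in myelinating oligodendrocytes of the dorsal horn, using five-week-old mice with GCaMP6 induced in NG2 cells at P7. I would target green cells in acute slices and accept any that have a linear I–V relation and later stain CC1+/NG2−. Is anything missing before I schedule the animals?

You are missing a stain for myelin basic protein (MBP). Your criteria admit MBP-negative cells in the barrel cortex of an NG2-GCaMP3 line, as late as three months after induction. Whether spinal cord and GCaMP6 behave similarly is something you need to test.

Begin with fixed dorsal horn sections from mice of the same age and induction. Stain for GFP, CC1 and MBP, and see how readily you find GFP+/CC1+ cells connected to sheaths.

Next, record a pilot batch with 5 mM biocytin and stain those slices for MBP too, allowing about a week. A cell qualifies as myelinating only if its processes lead into MBP+ sheaths. An unstained cell is informative only if myelin equally deep in the slice is stained.

Should the pilot cells lack MBP although the sections are rich in labeled myelinating cells, try a reporter with confirmed brightness in mature oligodendrocytes. Should the sections contain few, try marking those cells by another route.

Schedule only the pilot for now, and log its cells as fluorescence-targeted, presumed differentiating oligodendrocytes until you have staged them.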